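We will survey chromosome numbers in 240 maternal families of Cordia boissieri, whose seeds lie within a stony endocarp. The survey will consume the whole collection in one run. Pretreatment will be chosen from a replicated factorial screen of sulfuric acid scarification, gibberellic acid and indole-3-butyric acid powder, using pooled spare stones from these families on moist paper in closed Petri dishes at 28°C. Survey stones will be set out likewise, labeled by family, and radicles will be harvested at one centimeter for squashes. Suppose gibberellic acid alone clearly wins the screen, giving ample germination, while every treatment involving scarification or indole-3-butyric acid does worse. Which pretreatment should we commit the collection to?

We get one run, so we need to ask whether anything separates winning the screen from supplying countable root tips. The screen uses stones from the same families, on the same paper, in the same dishes at the same temperature. Whatever obstacle the endocarp presents, gibberellic acid alone gave ample germination with it in place. Acid may have injured embryos and the auxin may have inhibited radicle growth, but we don't need to know why they lost, and the factorial design has already tested whether combining treatments helps.

Could the winner spoil what we want to measure? Gibberellic acid isn't a spindle poison, and we have no reason to expect it to change chromosome number. It promotes elongation, and a radicle can first emerge by cell expansion alone, so germination need not mean mitosis. By one centimeter, though, a healthy radicle normally has an actively dividing meristem. Spindly shoots or poor establishment would matter if we were raising plants, but we harvest before either becomes relevant. Any later benefit of indole-3-butyric acid to root branching is equally beside the point.

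Pooling could hide a few families that respond poorly. However, ample germination in the pool argues against widespread failure, we need only a few good tips per family, and nothing suggests that a treatment that did worse overall would rescue the stragglers. A stone may also yield more than one seedling, but those share a mother, so our family labels still hold.

That leaves little risk beyond the ordinary loss of a few poorly germinating families. We should commit the collection to gibberellic acid alone, at the concentration and exposure that won the screen.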